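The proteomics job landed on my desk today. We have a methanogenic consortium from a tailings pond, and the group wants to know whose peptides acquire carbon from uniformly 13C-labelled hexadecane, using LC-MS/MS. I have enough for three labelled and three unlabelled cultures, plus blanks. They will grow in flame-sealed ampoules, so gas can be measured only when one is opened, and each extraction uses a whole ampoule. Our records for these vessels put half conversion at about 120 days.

My first thought is to open everything on day 120, but that figure comes from ordinary hexadecane. Methanogenic cultures can take many weeks longer on the fully labelled compound, even though the usual kinetic isotope effect is a few percent. That happens in the culture, so reading peptides instead of DNA will not protect me. I could find little labelled protein and mistake a difference in growth stage for a difference between treatments.

Ideally I would follow methane and stop each treatment at half conversion. The ampoules prevent that, so the opening dates are my most important decision.

First, I will reserve the incubator for 240 days, twice the usual time.

Second, I will open the unlabelled ampoules singly at 0.9, 1 and 1.15 times the usual duration, on days 108, 120 and 138. Their timing is familiar, so a narrow window will do.

Third, I will put the labelled ones later and further apart, at 1.05, 1.4 and 1.7 times, on days 126, 168 and 204. Day 126 is my insurance in case they run on time. I lose replicates on a single day, but three premature extracts would tell me very little.

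Fourth, I will capture and measure the methane at each opening, before extracting protein. Subtracting the blank and dividing by 12.25 moles per mole of hexadecane gives me conversion. Each labelled sample then gets the control closest in conversion, even if their ages differ by months.

Finally, I will confirm that a candidate's peptides are shifted to higher mass relative to that control. I will be wary of any ampoule that has finished producing methane, since cross-feeders may be labelled by then.

The delay is unexplained and not widely documented, and these multipliers are only planning guesses. I will plot conversion against age for both sets and schedule the next run from that.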